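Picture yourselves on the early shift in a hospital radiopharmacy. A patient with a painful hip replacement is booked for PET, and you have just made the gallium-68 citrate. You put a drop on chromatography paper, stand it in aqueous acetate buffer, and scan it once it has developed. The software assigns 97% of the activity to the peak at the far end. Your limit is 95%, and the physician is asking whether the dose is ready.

Your answer assumes that only product reaches the far end. Yet on cellulose in this buffer, free gallium can turn up in two places, around Rf 0.2 and around 0.95. That second peak, probably an acetate complex, sits right under your product. Nobody has established how much moves, but suppose it were half. Your visible 3% would mean 6%, and the dose should fail. Moving the integration markers cannot help.

So change the support to iTLC-SG, with about 0.1 M each of sodium acetate and acetic acid. Now free gallium stays around 0.1 and citrate travels to 0.9. Reports vary between laboratories, so check both supports yourselves with pure eluate. A usable strip shows one slow peak and nothing where product belongs.

Then split your batch scan around 0.5, correct for background and decay, and express product counts as a percentage of the whole strip.

Finally, develop another iTLC-SG strip in acid-citrate-dextrose solution A. Both soluble forms move forward, leaving colloid behind. Record its percentage, but remember that your first strip should already have counted it.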